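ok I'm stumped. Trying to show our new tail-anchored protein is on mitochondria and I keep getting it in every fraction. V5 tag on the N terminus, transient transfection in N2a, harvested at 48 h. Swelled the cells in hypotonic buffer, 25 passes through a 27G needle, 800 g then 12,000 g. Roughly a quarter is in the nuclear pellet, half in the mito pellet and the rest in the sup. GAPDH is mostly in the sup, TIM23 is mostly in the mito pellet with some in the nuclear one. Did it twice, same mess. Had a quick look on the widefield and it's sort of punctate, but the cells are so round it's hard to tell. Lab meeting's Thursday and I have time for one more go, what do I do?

Your protein may well be mitochondrial already. TIM23 in the nuclear pellet suggests that quarter is unbroken cells and trapped mitochondria. The supernatant share is most likely overexpression saturating targeting, followed by insertion into the ER, much of which stays up at 12,000 g.

For the last go, transfect a quarter as much plasmid, topped up with empty vector, and harvest at 18 to 24 hours. Work quickly on ice. Check lysis with trypan blue, aiming for about 80%, then immediately restore sucrose to 250 mM. Spin at 800 g for 5 minutes, rehomogenise that pellet, spin again and pool the supernatants. Collect mitochondria at 10,000 g for 10 minutes and wash once.

If you can, spin the remaining supernatant at 100,000 g for 45 minutes. Protein that stays soluble suggests untargeted excess or release during the prep, while protein that pellets suggests light membranes or aggregates. You could try this today on leftover supernatant. Load equal cell equivalents and blot for V5, TIM23, GAPDH and calnexin, since crude mito pellets also contain ER. You want V5 to track TIM23 more closely than calnexin.

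A soluble band doesn't prove a cytosolic pool in living cells. The outer membrane protein MITOL can detach during fractionation, possibly because the ATPase p97 keeps extracting it. Yours may not, but if it stays soluble and you have spare cells, compare lysis buffer containing the p97 inhibitor NMS-873 (try 10 µM) with DMSO alone. Less soluble V5 with the inhibitor suggests release after lysis.

From the same transfection, seed poly-D-lysine or laminin coverslips to help the cells spread. Stain for V5 and TOM20 and take confocal stacks of the dimmest positive cells. V5 outlining the same structures as TOM20 would be your best slide, and it's your fallback if the fractions stay messy. If the puncta miss TOM20, stain a spare coverslip for PMP70, because tail-anchored proteins often go to peroxisomes too.

With any spare mito pellet, extract in 0.1 M sodium carbonate for 30 minutes on ice and spin at 100,000 g. Staying in the pellet, while dissolving in a parallel 1% Triton sample, supports membrane insertion over aggregation. If time gets tight, prioritise the imaging and show the percentages of V5 and TIM23 in each fraction side by side.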